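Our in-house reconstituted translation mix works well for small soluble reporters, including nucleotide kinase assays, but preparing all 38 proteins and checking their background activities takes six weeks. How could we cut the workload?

I'd purify most of the proteins in a few pools and test background on those pools. The OnePot PURE method co-cultures the expression strains and uses one nickel purification, taking about a week. For kinase assays, several pools are a better compromise because you can still trace contamination.

- Make one or two pools of synthetases and one of initiation, release and recycling factors. Grow starters separately, then combine them with inocula weighted towards the proteins you need most. If strains compete badly, induce separately and combine the pellets.
- Keep EF-Tu separate because you need so much of it. Do the same for T7 polymerase and any kinases you need to omit or titrate.
- Buy creatine kinase, myokinase and pyrophosphatase, checking each lot for background.
- Try omissions with your current stocks. Any chaperones are probably dispensable for small soluble reporters, RF3 often is, and RF1 alone handles UAA and UAG stops. Start with trigger factor if you include it, since it can carry nucleoside diphosphate kinase (NDK) activity that survives repurification. If a reporter needs it, keep it out of the pools and test each batch. Check yield with your least cooperative reporter before dropping anything.

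For quality control, run a gel of each pool, then test the assembled mix for reporter yield and no-template kinase activity alongside your current batch. Assay individual pools only if it fails. Low yield can be traced by swapping in one old pool at a time. High background usually calls for a longer wash with about 0.5 M salt and 20 mM imidazole, or a second column. Check the ribosomes too, since they often carry kinase activity.

The cheapest saving may simply be preparing things less often. Many synthetases are used so sparingly that one litre of culture supplies thousands of reactions, so store small aliquots at minus 80 °C and replace only what runs out.

If you need independent control of every component, keep separate preparations but run gravity columns in parallel. For occasional reporter work, a commercial mix is easier, though standard kits contain NDK and myokinase, so kinase assays may need a custom version.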